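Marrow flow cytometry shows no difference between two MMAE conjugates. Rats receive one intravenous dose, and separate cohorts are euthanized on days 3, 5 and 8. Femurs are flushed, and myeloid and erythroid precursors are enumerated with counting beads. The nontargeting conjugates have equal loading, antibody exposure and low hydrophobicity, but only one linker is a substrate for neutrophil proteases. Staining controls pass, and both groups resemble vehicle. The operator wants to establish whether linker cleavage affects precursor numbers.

Replace the three early cohorts with one that receives four weekly doses and is harvested on day 29. A cytometer faces the same timing problem as a blood analyzer. First-week losses appear mostly to reflect hydrophobicity, while cleavage-related depletion seems to develop with repeated exposure. Acquiring more events cannot reveal a loss that has yet to occur.

Allocate five or six rats to each conjugate and to vehicle. For a loading near four, administer 10 mg/kg intravenously on days 1, 8, 15 and 22. Follow circulating neutrophils and reticulocytes before dosing on days 8 and 22 and at termination. Flush one femur for cytometry, and fix the other with the sternum for cellularity grading. Treat the late comparison of the conjugates as decisive.

Comparable early blood counts followed by greater depletion with the cleavable linker support a cleavage contribution. Investigate binding and clearance if the arms split sharply at the outset, and dose lower if both marrows empty. The schedule is provisional and rests on blood counts and histology, so verify the cytometry against both.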